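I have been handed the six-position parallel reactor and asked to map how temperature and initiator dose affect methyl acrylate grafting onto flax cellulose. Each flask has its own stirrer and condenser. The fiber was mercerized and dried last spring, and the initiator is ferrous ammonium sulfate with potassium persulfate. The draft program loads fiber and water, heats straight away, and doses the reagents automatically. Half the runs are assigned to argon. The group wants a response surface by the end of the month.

What worries me is the jump from loading to heating. This flax has been dry for months, and its pores have probably closed despite the mercerization. Every position could return a few percent grafting where swollen fiber might give upwards of 80%. I would be fitting a surface to noise, and automatic dosing would do nothing to prevent it.

So the program needs a new first stage, with 0.5 g of dry fiber stirring slowly in 100 mL of water at room temperature for 24 hours. I cannot be sure that a day suits flax, as the evidence across fibers is thin. I will reassign the argon runs to replicated soaked and unsoaked portions, then to longer soaks until the yield stops climbing. Air should be acceptable with this initiator and the condensers fitted.

The fiber stays in its soaking water, with the reactor in the hood. At 40 °C I will add the iron salt and persulfate in equal molar amounts, guessing a few millimolar initially, and allow 10–15 minutes of stirring. Then I will feed distilled monomer slowly to 0.24 mol/L and hold for two hours at 55–65 °C.

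Each product gets a water wash, 72 hours of acetone in a Soxhlet to strip homopolymer, and drying. My response is percent grafting, or 100 × (extracted dry mass − starting dry mass) / starting dry mass. I want no further loss on a second extraction. I also want a stronger infrared band near 1735 cm⁻¹ than the mercerized flax shows, because hemicellulose contributes there too.

Once the soak is settled, I can vary temperature and dose. Liquid volume must stay constant, since either too much or too little can cost most of the yield. I see no reason to cut the iron ratio. If swollen flax still disappoints, I will verify the actual flask temperatures, persulfate delivery and hold time before connecting any gas.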